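A volunteer pressing keys in a practised order slows when the order changes, but starts adapting within a few repeats. A score averaged over the entire new block therefore probably makes the first stumble look smaller than it was.

An Arabidopsis plant with added copies of its thiamin genes can be rich in the vitamin yet show ordinary transcript totals, probably because its own copies quieten. In both cases, one number covers components that appear to behave differently.

Exercise.

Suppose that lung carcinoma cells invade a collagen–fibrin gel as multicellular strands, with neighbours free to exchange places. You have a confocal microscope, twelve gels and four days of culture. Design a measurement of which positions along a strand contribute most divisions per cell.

Solution. "Proliferating" covers several stages, and any measure that lumps stages loses their differences. Two-colour FUCCI gives S and G2 one colour. Like the block average, it merges early with late, and like the transcript total, it lets a fall offset a rise. It could make a productive tip seem ordinary.

The analogies cannot say which end each phase favours. In some invading strands, S cells gather behind and G2 cells migrate forward, so leaders can divide most while incorporating EdU least. Published results are inconsistent, so check these cells.

Pulse gels with EdU for 15, 60 or 120 minutes and fix at once. By rank, score EdU, mitosis (phospho-histone H3) and G2 (cytoplasmic cyclin B1 without phospho-histone H3). Drift should raise G2/S tipward, using the shortest pulse for S, and place older, unlabelled G2 cells furthest forward. Answer the question from mitotic fractions, reserving three gels to confirm division rates live.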